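A secretion-motif mutant is meant to show what a mycobacterial sample looks like when a protein is not exported. Yet the protein can vanish from the medium while persisting in surface extracts, for unresolved reasons. Real signal then gets dismissed as background.

A kinase with its ATP-binding lysine replaced is also meant to provide a blank, but an unusual kinase can remain about half active, shrinking its apparent contribution. Both controls are damaged versions of something, trusted as though it were gone.

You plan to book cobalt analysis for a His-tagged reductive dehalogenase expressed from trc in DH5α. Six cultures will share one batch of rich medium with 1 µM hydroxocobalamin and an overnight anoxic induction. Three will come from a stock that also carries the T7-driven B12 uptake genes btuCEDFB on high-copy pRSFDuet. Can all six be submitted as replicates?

Pooling equates an undriven component with a missing one, although faint activity from many copies can add up. Like those mutants, the helper is only presumed inactive, here because DH5α lacks T7 polymerase. Averaging would understate your best loading and disguise a real difference as scatter.

Please submit two groups of three. This helper can roughly double cobalt loading and activity in DH5α, possibly through background transcription. Add three empty-vector cultures to test whether the uptake genes are responsible, and report moles of cobalt per mole of enzyme for each group. For production, keep trc, DH5α and the helper together, since moving to BL21(DE3) can cost much of the activity.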